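A computational chemist would naturally trust a calculation with clean spin diagnostics. But I read that a popular method can pass that check and still make rings in small excited hydrocarbons look too antiaromatic, compared with a fuller treatment. The reason is unsettled. What I take from this is that a procedure's internal checks can't tell me how far its answer will move when the procedure changes.

Now for my own job.

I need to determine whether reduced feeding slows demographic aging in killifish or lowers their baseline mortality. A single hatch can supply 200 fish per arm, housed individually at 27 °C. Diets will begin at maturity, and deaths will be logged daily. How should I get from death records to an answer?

Any check I run on those records stays inside one hatch. The hatch is my equivalent of the chemist's method, tight Gompertz intervals are my clean diagnostics, and "slower aging" is my ring label. I could be much too confident, though I can't say towards which answer. And I have no fuller calculation to appeal to, because refitting won't produce a different history for these fish.

In mice, the division between slope and baseline can change sharply across cohorts despite high significance and matching hazard ratios. For fish I only suspect this, so I'll test it with another hatch, from different parents, with its own controls. I'll lead with Cox hazard ratios, fit each hatch separately from diet onset, and classify the diet only if the parameter effects agree in direction and size.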